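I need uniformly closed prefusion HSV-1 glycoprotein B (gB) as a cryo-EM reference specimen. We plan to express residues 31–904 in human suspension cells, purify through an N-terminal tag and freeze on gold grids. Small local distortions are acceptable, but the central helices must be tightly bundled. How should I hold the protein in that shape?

People usually fret about glycosylation, but human cells take care of that.

The delicate step is altering a protein to suppress one behaviour while preserving another, because the two may depend on the same architecture. In the kinase BRAF, a mutation intended to prevent pairing also weakens the binding of some drugs, probably because the interface and pocket move together.

Your equivalent would be a central-helix proline such as H516P. It is aimed at postfusion gB, but probably penalises the equally straight helix of closed gB too. Your reference would be uniform, but uniformly in an open, primed state.

Omit prolines and extract in DDM/CHS at pH 8, where even wild type is about 80% closed. To close the remainder, introduce S392C/A527C, a disulfide pinning domain II to the central helix. Don't substitute Q532C, which lies in the direction of opening. Confirm straight helices and a sealed apex by three-dimensional subclassification.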